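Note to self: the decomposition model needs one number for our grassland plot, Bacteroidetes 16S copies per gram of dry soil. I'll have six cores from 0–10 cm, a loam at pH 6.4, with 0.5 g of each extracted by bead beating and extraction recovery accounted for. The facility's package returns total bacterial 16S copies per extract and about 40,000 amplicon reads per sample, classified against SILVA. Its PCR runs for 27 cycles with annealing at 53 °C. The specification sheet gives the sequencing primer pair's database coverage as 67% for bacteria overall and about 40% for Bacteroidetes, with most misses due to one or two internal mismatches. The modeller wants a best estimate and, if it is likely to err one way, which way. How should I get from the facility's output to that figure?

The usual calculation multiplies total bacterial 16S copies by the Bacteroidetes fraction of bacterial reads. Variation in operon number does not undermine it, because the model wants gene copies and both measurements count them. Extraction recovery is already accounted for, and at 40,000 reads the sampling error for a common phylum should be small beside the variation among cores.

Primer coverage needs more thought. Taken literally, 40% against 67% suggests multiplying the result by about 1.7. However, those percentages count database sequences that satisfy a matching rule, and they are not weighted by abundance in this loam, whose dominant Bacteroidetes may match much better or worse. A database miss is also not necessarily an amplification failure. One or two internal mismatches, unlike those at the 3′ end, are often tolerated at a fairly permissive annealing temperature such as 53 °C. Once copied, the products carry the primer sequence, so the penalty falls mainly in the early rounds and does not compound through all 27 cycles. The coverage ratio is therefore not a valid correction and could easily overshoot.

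Calling the uncorrected result an underestimate would rely on the same assumption that undid the correction, namely that this soil resembles the database. Its Bacteroidetes could belong mostly to the matching 40%, in which case they might gain reads at the expense of mismatched neighbours. They could also belong mostly to the remainder and lose reads. The specification sheet would be identical in both cases, and the total copy assay would not distinguish them.

Logic establishes only that both outcomes are allowed. Knowledge that the unexpected one really occurs comes from limited experimental evidence on soil amplicons, in which Bacteroidetes were inflated by primers that appear to cover them badly. Whether local lineages are responsible is unknown, as is the outcome for this plot.

The figure should therefore be anchored by Bacteroidetes-specific qPCR on the same six extracts, with quantified standards and a check for inhibition. Copies per extract should be corrected once for recovery and divided by the oven-dry equivalent of the 0.5 g extracted. The modeller should receive the mean and standard error, which describes variation among cores and excludes any bias in the qPCR itself. Any interim value from read share and total copies should be labelled as having an error of unknown direction.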